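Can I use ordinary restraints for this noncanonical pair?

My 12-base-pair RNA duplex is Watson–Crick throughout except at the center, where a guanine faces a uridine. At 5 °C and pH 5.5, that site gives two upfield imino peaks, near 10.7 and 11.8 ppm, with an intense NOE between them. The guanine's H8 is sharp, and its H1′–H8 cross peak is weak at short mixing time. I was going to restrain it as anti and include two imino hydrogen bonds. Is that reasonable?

Yes, go ahead. Weak sugar-to-base NOEs and two upfield iminos become misleading when two guanines face each other in a duplex. Those bases can trade syn and anti roles, which broadens the strong syn cross peak, and one of their iminos can be visible without being bonded.

Your guanine faces a uridine, so that swap does not apply. You are describing a normal G–U wobble. Each base donates its imino proton to a carbonyl on the other, which explains the upfield positions, and the two protons sit close together, which explains their intense mutual NOE. The sharp H8 also gives no reason to think that intensity has been lost to broadening.

Restrain the guanine's glycosidic torsion to your usual anti range. Add one hydrogen bond from the guanine imino to uridine O2 and another from the uridine imino to guanine O6. Calibrate the nonexchangeable NOEs against cytosine H5–H6 as usual, expecting about 3.7 Å for H1′–H8. Then calculate the structure and inspect the violations. You do not need a modified strand.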